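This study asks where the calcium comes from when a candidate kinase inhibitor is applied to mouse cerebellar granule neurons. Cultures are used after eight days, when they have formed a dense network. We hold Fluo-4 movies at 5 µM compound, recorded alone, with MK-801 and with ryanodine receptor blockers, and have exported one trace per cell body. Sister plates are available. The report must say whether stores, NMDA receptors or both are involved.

Source assignment will not rest on the exported traces. A somatic rise can resist MK-801 and vanish under store blockade despite considerable NMDA receptor influx, probably because entry occurs in neurites.

**Imaging.** We will draw somatic, neurite and total cellular masks from baseline frames by fixed rules, confirming that each detects NMDA responses. Background-subtracted change divided by baseline will be read at one and five minutes.

**Conditions.** Vehicle and 1.5, 5 and 15 µM compound will be crossed with no blocker, MK-801, store blockade and both, since somatic MK-801 sensitivity may emerge only at higher concentrations.

**Uptake.** Sister cultures will receive ⁴⁵Ca with compound for ten minutes, followed by ice-cold calcium-free washes with 2 mM EGTA, lysis and counting. Because blockers shift basal uptake, fractional block will be 1 − (compound with blocker − blocker alone)/(compound − vehicle).

**Decision.** Evoked uptake blocked by MK-801 will indicate direct or indirect NMDA receptor involvement, whatever the somata show. If it survives store blockade, it is probably independent of release. We will not combine the assays into source percentages.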